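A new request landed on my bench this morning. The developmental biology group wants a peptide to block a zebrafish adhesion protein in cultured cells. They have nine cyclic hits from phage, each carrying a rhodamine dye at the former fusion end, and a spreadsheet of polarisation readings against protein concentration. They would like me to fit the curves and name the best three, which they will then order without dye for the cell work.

So the molecules they will use are different from the ones they measured. That is my main worry. Having once held a phage tells me little about how that end copes with rhodamine. The dye could get in the way of binding, and a nanomolar peptide could be sitting at the bottom of this spreadsheet looking micromolar. I have no good evidence on the odds, least of all for this dye, so I need a direct check.

I can still fit the curves, using bound fraction f = [S − √(S² − 4RL)]/(2L), with total protein R, total conjugate L and S = R + L + Kd. I will head that column "conjugate Kd".

Then I will ask them to buy all nine without dye before choosing. I will run those by surface plasmon resonance and name the best three from that run.

Do I need the dye at the other end as well? For ranking I do not, since every hit will be measured unlabelled. If they later want a tracer, I will try both ends and accept one within a few-fold of the unlabelled Kd.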